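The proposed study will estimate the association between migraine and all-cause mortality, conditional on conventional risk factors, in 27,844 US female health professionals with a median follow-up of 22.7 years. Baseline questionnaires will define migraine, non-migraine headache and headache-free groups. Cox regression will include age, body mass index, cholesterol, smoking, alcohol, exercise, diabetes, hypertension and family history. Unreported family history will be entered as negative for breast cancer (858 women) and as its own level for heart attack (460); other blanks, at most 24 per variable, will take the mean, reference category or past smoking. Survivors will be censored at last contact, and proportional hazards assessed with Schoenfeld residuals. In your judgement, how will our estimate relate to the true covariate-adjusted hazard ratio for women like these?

Let's start with what Cox regression responds to: whether the women dying at each moment disproportionately have migraine, given their recorded covariates. If migraine had no association, we'd expect a ratio near 1, unless miscoded risk factors left enough confounding to move it.

Could our defaults do that? The breast cancer blanks affect 3.1% of women. If roughly a tenth really have a family history, we mislabel about 86, or 0.3% of the cohort, on a weak predictor of overall mortality. The heart attack category leaves just 1.7% incompletely adjusted for one modest risk factor, and other blanks affect under 0.1% per variable. To create or hide an association, these errors would need to be strongly tied to both migraine and death. Realistically, we'd expect a shift of roughly 1% or less.

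We might also worry that censoring at last contact hides deaths. That would require substantial loss related to prognosis and differing by headache group, which nothing here suggests.

So we should land close to the true covariate-adjusted hazard ratio for baseline-reported migraine in women like these, with sampling error outweighing any bias from filling blanks. If the residuals show non-proportionality, we read it as an average over follow-up.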